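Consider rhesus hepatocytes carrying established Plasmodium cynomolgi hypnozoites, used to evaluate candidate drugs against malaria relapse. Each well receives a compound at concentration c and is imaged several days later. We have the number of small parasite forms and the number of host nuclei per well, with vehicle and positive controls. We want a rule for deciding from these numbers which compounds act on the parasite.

Let N₀ be the vehicle count, d(c) the fraction of parasites damaged, and r(c) the fraction of those removed before imaging. Ignoring cell detachment, a simple model gives

N(c) = N₀[1 − d(c)r(c)].

Apparent inhibition thus follows the product dr. Damage rises with dose, but if removal needs healthy hepatocytes, r falls as toxicity begins. The product rises and then falls. When r approaches zero, N approaches N₀ whatever d is, so an unchanged count in a toxic well cannot establish inactivity.

To learn d, we must restore r by lowering the dose. Retest every compound causing roughly 20% or more nuclei loss at tenfold and hundredfold dilutions, regardless of parasite count. Confirm with a duplicate threefold series, omitting points that are both toxic and rebounding from the sigmoid fit while still plotting them. Because host loss can also reduce N nonspecifically, require reproducible inhibition with nuclei intact.

The dependence of r on host health is a hypothesis drawn from one P. vivax platform. Test it in P. cynomolgi by checking whether counts rebound where nuclei decline.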